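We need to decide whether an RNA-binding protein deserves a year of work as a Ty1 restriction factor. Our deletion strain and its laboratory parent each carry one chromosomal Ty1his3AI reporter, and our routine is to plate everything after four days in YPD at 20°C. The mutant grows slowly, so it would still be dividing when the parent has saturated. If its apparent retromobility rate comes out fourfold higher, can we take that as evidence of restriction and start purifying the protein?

That result would not yet justify the project, because your strains would differ in growth phase as well as genotype. With a single chromosomal reporter in BY4741/BY4742, early stationary cultures can give apparent rates around one-sixth of mid-exponential values. A low reading from the saturated parent could thus account for your whole effect. If you use another background, treat this as a risk that the following experiment will check.

1. Inoculate replicate cultures of both strains at 5,000 cells/mL, and grow them in YPD at 20°C.
2. Sample the parent in mid-exponential phase, at about two days. Sample the mutant when it reaches a similar density, so that the doublings roughly match.
3. Plate each sample straight away for His+ and viable counts.
4. Let each strain reach saturation, however long that takes, and plate again.
5. Regrow some of each saturated culture overnight at 30°C, and plate a third time. Such regrowth can reduce the His+ fraction of density-fractionated stationary cells, so it can't be trusted to put strains on an equal footing.
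6. Calculate His+ cells per viable cell and the mutant-to-parent ratio at each stage, recording phase and doublings.

Use the mid-exponential ratio as your main comparison. Its merit is that the growth histories match. Nobody has established why later values drop, or that the higher early ones better reflect completed insertions.

The other samples tell you what to do with your routine. If frequencies hold or rise as expected, keep it. If they fall equally, relative comparisons remain usable once both strains have the same harvest phase and outgrowth. If they fall unequally, plate directly after matched doublings and report each phase separately.

Start the purification if the mutant remains reproducibly higher in the matched growing cultures. If the excess disappears, do not call the protein a restriction factor on this evidence.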